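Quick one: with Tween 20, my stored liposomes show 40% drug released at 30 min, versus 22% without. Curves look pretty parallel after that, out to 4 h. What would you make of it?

My best bet is that Tween causes an initial burst, then has little further effect. Parallel curves mean the extra 18 percentage points appeared within 30 minutes, so I wouldn't call this faster sustained release.

There are three likely explanations:

- The drug was already free. If Tween was present during storage, it may have caused leakage in the vial, especially if frozen. In ciprofloxacin liposomes, freezing with Tween frees some drug, while the rest crystallises inside and releases slowly. Remove free drug just before testing, and add Tween at the point of use.
- Tween makes the membranes briefly leaky as it inserts, or empties a vulnerable fraction, perhaps vesicles damaged in storage. The gap should develop over minutes and shrink with less Tween.
- Tween changes the measurement by reducing adsorption to filters or altering fluorescence. Standards prepared with matching Tween and taken through the whole procedure will reveal and correct this.

I'd run fresh and stored liposomes, with and without Tween, sampling before addition and at 0, 5, 15 and 30 minutes. Include a free drug recovery control and a fully lysed total for each condition. Compare 100 × (R30 − R0)/(100 − R0), where R is percent free drug at 0 or 30 minutes. Similar values mean Tween changed only the starting free fraction. A larger burst in stored samples implicates storage, while a drop in DLS count rate suggests partial solubilisation.

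Keep the ratio of Tween to lipid fixed, since it matters more than the percentage alone. If you want faster release throughout, avoid freezing and try a more fluid lipid blend.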